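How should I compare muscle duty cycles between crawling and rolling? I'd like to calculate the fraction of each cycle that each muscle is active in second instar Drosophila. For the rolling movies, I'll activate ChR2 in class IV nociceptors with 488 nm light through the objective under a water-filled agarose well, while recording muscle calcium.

The usual calculation divides time above threshold by cycle length, but that assumes you see activity end. About four in five of your rolls will show muscles contracting into the bend, so their offsets may be hidden, however evenly the directions split. Sort about 20 rolls by phase first. If relaxing views are sparse, record more, or try far-side stimulation or activation of the downstream Goro neurons. Both remain unconfirmed remedies and need a recount. Take onsets from contracting views, and hold off on duty cycles until you have enough relaxing views to establish offsets.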